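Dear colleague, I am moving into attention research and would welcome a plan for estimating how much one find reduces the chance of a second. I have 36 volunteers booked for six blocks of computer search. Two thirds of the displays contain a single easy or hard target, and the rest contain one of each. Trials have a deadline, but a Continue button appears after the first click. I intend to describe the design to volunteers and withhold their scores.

Your briefing and your button both need changing, because each reveals that a target is always present. Volunteers will refuse to leave until they have something, yet leave readily afterward. That boosts the single-target accuracy you compare against, with little change on double displays, and exaggerates the apparent cost.

Show Continue from display onset. Tell everyone, "There are at most two targets, and there may be none." If you can, mix in target-free displays to make that true.

Next, generate the singles by swapping each target of a double display for a distractor in turn, and distribute the related displays over your blocks.

Try this on a few people first. Their single-target misses should last about as long as their hit trials, counting timeouts at the deadline. Much longer misses and frequent false clicks mean you should look for a remaining hint.

For each volunteer, subtract the proportion of doubles completed from the product of the two single-target accuracies. Present those components with your exact script. The size of the wording effect is not well established, so treat your estimate as belonging to those instructions.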